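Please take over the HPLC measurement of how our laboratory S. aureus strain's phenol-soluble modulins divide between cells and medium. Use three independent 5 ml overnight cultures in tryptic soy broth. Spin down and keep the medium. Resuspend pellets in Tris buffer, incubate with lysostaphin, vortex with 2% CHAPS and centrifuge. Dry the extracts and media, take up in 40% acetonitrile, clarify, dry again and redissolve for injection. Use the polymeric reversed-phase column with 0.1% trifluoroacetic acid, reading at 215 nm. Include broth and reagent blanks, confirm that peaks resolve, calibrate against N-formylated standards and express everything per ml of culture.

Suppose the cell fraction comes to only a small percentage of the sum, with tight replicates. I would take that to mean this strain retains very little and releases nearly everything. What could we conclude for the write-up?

The two fractions reach the column by different routes. Peptide in the medium is already dispersed, whereas cellular peptide must survive digestion and be extracted before it counts. Phenol-soluble modulins bind membranes, and several form aggregates that resist mild detergents. Lysostaphin opens the wall, but CHAPS may leave much of that material in the debris you spin out. The 40% acetonitrile step creates a second discarded pellet, where precipitating cell protein could trap more.

Peptide could also disappear during the lysostaphin incubation, since staphylococcal proteases degrade these molecules, or stick to tubes during drying. The medium shares the drying losses, but digestion and extraction losses fall only on the cells, pushing the result toward apparent release. Tight replicates would not expose this, because a consistent procedure can lose a consistent share. Standards injected directly calibrate the detector without measuring recovery.

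Other concerns carry less weight. Your blanks and resolution check should reveal interference from broth or reagents at 215 nm. Deformylated or oxidized forms can elute separately, but would distort the split only if they were abundant, uncounted and unevenly distributed. Medium trapped in the pellet would inflate the cell fraction, so it cannot explain a low value. Expressing both fractions per ml of culture handles their different volumes correctly.

I am fairly confident that unequal recovery is a real risk, although the strain may indeed release most of its peptide. I would add two checks. First, re-extract the CHAPS debris and both fractions' acetonitrile pellets with 6 M guanidine hydrochloride, desalt, and add any recovered peptide to the totals. Second, spike standards into parallel medium samples and cell suspensions before lysostaphin, measuring recovery for each peptide. Both are needed because a soluble spike cannot mimic existing aggregates. If the residues hold little and recoveries are good, you can report predominant release in these overnight cultures. Until then, write only that a small percentage of the recovered peptide was in the CHAPS-soluble cell extract.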